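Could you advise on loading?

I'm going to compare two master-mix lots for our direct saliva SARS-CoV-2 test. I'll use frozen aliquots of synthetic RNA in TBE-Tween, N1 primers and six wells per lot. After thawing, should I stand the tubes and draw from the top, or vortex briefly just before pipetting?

Reply

Mixing before a sensitive reaction matters when it brings along something that obstructs detection. Enzymes can miss an algal sugar polymer in concentrated medium, for example, possibly because other polymers inhibit them.

With saliva, resuspended particles probably explain why mixing can produce late or false-negative results. Hence the advice to settle for five minutes and use supernatant, although viral signal can still fail while RNase P amplifies. Labs report differing outcomes, so check that when you test specimens.

Your tubes contain only RNA and buffer, so there is no salivary sediment to disturb. Freezing can, however, leave a solution uneven. Thaw fully, vortex briefly and load both lots from the same tube.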